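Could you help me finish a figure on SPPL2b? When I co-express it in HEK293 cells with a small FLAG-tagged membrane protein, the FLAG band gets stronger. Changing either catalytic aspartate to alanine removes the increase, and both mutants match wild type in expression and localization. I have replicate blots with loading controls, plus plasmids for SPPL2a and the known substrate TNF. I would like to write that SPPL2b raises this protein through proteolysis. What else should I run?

You most need a mutant that cannot cut but still has both aspartates. Those residues can also help hold and protect an uncleaved partner, so each of your mutants may have lost binding along with catalysis. Normal expression and localization cannot exclude that.

1. Make several substitutions in the PAL motif of transmembrane segment nine. Keep one with normal expression and localization but no detectable TNF cleavage.

2. Co-express your target with vector, wild type, each aspartate mutant and the PAL mutant. Control for local disturbance with an active mutant altered near an aspartate. Test every construct on TNF.

3. From normalized FLAG levels, calculate R = (mutant − vector)/(wild type − vector), with a confidence interval across replicates. A nonsignificant difference from wild type does not establish equivalence.

4. Immunoprecipitate FLAG and divide the co-precipitated protease by the target recovered. SPPL2a can be your specificity control if it shares the target's compartment.

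5. Read the inactive mutants together. If any has R near one, proteolysis is not required. If the PAL mutant keeps the effect while the aspartate mutants lose effect and binding, favor protective binding at the active site. If all lose the effect but still bind, favor proteolysis. If all lose binding too, the question stays open.

6. Probe active-site occupancy by asking whether your target blocks substrate cleavage by SPPL2b but not by its relative. Such inhibition during overexpression need not matter physiologically.

7. Measure mRNA and, ideally, turnover before claiming stabilization. Then examine the endogenous target in SPPL2b knockout cells.

The evidence for this trap comes from one overexpressed pair without a structure, so its frequency is unknown. A PAL substitution could disrupt binding in your pair, which makes step 4 essential. For now, write only that both aspartates are required.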